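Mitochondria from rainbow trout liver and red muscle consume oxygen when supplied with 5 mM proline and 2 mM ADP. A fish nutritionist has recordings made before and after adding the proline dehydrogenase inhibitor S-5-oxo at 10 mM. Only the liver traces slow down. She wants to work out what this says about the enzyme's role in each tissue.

Repeat both recordings with tetrahydro-2-furoic acid (THFA) at 2, 5 and 10 mM, keeping proline fixed. The reason follows from how a trace slows. Roughly,

fractional drop = enzyme-dependent share × fraction of that share blocked.

A zero drop means that either factor could be zero. For S-5-oxo, the second varies by tissue: it is appreciable in mouse liver but negligible in mouse kidney, whereas THFA inhibits both. The unchanged muscle trace therefore cannot exclude proline dehydrogenase. Dose-dependent slowing with THFA supports its involvement. Trout need their own validation, so confirm enzyme inhibition in permeabilized mitochondria.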